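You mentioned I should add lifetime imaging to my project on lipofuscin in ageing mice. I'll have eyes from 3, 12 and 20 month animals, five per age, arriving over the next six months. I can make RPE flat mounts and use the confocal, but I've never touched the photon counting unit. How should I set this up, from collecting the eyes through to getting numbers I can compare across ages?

I'd use lightly fixed, unstained flat mounts, imaged at a constant interval after collection with one locked protocol. Your main risk is confusing age with six months of drift, so ask for mixed ages in each delivery. Book facility training now and practise on spare young and old eyes, ideally from the same strain, because melanin contributes a very short lifetime.

Collect at the same time of day, mark the orientation, and fix in fresh 4% paraformaldehyde for one hour at room temperature. Avoid glutaraldehyde, which fluoresces. Remove the anterior segment and retina, make four to six radial cuts, and mount in PBS with a spacer and the RPE facing a number 1.5 coverslip. Keep mounts dark at 4 °C and image within 48 hours. Fixation and mountants can shift lifetimes, so keep both constant. Fresh tissue is better for native values, but only if you can always image immediately. Save the fellow eye for staining.

Start with pulsed excitation near 470 to 490 nm at 40 MHz, emission at 500 to 700 nm, a 40x water objective and 256 by 256 pixels. Set the power on old tissue, keeping peak counts below about 1% of the pulse rate, and accumulate for 60 to 120 seconds. Repeat one field to check for light-induced changes. Every session, record the instrument response and fluorescein at high pH, which should give about 4.0 ns. Take four central and four peripheral fields at set distances from the optic nerve, before any bright confocal imaging.

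For analysis, pool at least 10,000 photons per cell or region. Pool the same way at every age, since pooled fits can read longer than sparse pixel fits, which could mimic or hide an age effect. This varies with counts and software, so check in your pilot that an old eye's lifetime holds when you thin its photons to a young eye's level. Try two components, adding a third if the pilot residuals demand it, then keep that model. Report intensity-weighted mean lifetime alongside brightness, and check a phasor plot, since an age shift may reflect more lipofuscin relative to melanin. Analyse blind, keep the raw files, and compare one value per mouse, giving five per age.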